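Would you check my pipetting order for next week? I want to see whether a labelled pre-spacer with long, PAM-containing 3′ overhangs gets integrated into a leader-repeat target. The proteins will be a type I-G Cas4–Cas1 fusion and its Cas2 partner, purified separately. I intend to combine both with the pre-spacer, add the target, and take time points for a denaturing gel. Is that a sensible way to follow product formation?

Yes, keep that order. Assembly becomes a problem with separately purified type V-A proteins from Francisella novicida, where Cas1 blocks Cas4 from cutting the overhangs. There, untrimmed DNA needs 30 minutes at 18 °C with 5 µM Cas4 alone before the integrase and target are added. Your enzyme is a type I-G fusion, which processes pre-spacers with its Cas4 and Cas1 parts joined. It needs no Cas4-only step, and there is no reason to split the domains.

Combine the fusion, Cas2 and labelled pre-spacer in the buffer and at the temperature you normally use for that system. Add the target to start your clock. Withdraw samples at your chosen times, stop them with EDTA and proteinase K, and resolve them by denaturing PAGE.

Include a pre-trimmed substrate to confirm joining activity, and a tube without target to identify target-dependent bands. Sequence the junctions if you want to report PAM removal or orientation, as you would for any integration assay. Go ahead with the proteins together as planned.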